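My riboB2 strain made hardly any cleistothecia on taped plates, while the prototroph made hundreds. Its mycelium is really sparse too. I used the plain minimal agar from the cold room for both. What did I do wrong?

Your plates almost certainly lacked riboflavin. The riboB2 mutation makes the strain a riboflavin auxotroph, so plain minimal agar starves it while the prototroph grows happily. The sparse mycelium is probably living on traces carried over with the inoculum, and that is far too little to support fruiting. The prototroph's hundreds of cleistothecia show that your base medium, taping and incubation are fine.

Pour fresh minimal plates with riboflavin at 2.5 mg per litre. It dissolves poorly, so a dilute stock is easiest: dissolve 5 mg in 100 mL of warm water, filter-sterilize it and add 50 mL per litre of medium once the agar has cooled to about 55 °C. Light destroys riboflavin, so keep both stock and plates in foil. Check the full genotype before pouring, because many lab strains carry other requirements, such as pyroA4 (pyridoxine), pabaA1 (p-aminobenzoic acid) or pyrG89 (uridine and uracil).

Start again from your stock or a healthy supplemented culture, as the starved plates are not worth rescuing. Inoculate both strains on plates with and without riboflavin, using 30 to 40 mL of agar each. Grow them at 37 °C in the dark and tape after two days. Normal growth of the mutant on only the supplemented plates will confirm the diagnosis within two or three days, and mature cleistothecia should follow by days 10 to 14.

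If it stays sparse, suspect a second requirement or degraded riboflavin. If it grows well but still fruits poorly, try two to four times as much riboflavin, since fruiting can need more supplement than growth does, or use complete medium with added riboflavin. Also check whether it carries veA1, a common lab allele that reduces fruiting compared with veA+.

Keep the plain plates for crosses. When two parents have complementary auxotrophies, leaving out those supplements is how you force the heterokaryon, but a strain selfing alone needs all of its supplements.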